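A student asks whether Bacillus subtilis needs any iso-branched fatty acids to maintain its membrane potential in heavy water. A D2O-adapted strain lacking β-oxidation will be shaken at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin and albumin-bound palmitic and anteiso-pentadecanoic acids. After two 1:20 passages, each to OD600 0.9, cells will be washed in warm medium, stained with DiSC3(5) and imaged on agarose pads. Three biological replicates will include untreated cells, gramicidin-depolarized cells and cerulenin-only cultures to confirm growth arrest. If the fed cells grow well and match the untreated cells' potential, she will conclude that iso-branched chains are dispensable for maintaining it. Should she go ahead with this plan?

Let's follow where iso-branched chains could still come from when these cells reach the microscope. Some are inherited from the inoculum, but two 1:20 passages dilute them roughly 400-fold, leaving well under one percent. Breakdown and recycling of the supplements should be limited by the β-oxidation defect, and neither supplement is iso-branched, although albumin or the fatty acid stocks could carry traces.

The larger potential source is continued synthesis. Cerulenin inhibits chain elongation, but the cells still make branched primers from their leucine and valine pathways. A titrated dose need only push synthesis below the rate that supports growth. Once we supply most of the fatty acids from outside, the remaining trickle could contribute a meaningful minority of iso chains. Albumin may also bind some inhibitor, and cerulenin can decay during slow growth in heavy water. The cerulenin-only culture could stay arrested throughout, because it lacks both the albumin and the rescuing lipids. We would then see good growth, normal potential and well-behaved controls in cells that still contain the chains she calls dispensable.

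The voltage measurement worries me less. Albumin can bind DiSC3(5), but washing removes most of it, and warm medium keeps the cells energized. Oxygen depletion on pads can depolarize Bacillus, but that would show as poor separation between untreated and gramicidin-treated cells. Heavy water is common to the comparison, and the strain is already adapted.

I am fairly confident that unmeasured iso chains are the main risk, because her question is whether the cells need any at all. She should go ahead with one addition: GC-MS of fatty acid methyl esters from the washed cultures used for imaging, with a stated detection limit and allowance for deuterium shifting the masses and retention times. If iso chains are undetectable, she can call them dispensable down to that limit. If they persist, she has shown only that potential tolerates the measured reduction.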